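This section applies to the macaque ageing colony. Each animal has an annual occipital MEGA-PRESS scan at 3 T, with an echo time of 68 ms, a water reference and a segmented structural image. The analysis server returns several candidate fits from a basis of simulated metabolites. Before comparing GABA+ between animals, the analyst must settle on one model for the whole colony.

1. Overlay the colony's average spectrum, components, baseline and residual, separating scanner vendors. This matters most, because GABA can widen over both the omitted macromolecules and an unrelated 3.2 ppm feature, making a poor model look excellent.
2. Distrust components covering 3.2 ppm and baselines lifting beneath 3.0 ppm. These probably inflate and deflate GABA+, respectively. Accept larger residuals to avoid them.
3. Where possible, refit with a stiff baseline and a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half maximum, to represent macromolecules. Report GABA plus this Gaussian. Repeat step 1, since it can also broaden.
4. Rank-correlate water-referenced estimates, uncorrected for tissue, with grey matter fraction, omitting bivariate outliers. Grey matter is richer in GABA, so expect a positive relationship. If pooling sites, first rescale each to the global median.
5. Bootstrap animals to compare correlations, and distrust a clearly weaker model. With only a few dozen animals, this test is too noisy to overrule the plots.

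This guidance comes from human spectra, so use step 1 to confirm that it applies to macaques.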